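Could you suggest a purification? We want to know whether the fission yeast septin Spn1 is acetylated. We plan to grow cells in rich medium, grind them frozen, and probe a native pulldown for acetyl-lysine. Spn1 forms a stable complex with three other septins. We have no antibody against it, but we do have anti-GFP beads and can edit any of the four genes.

Your beads need a handle, and where you attach it decides whether you examine the native protein or an altered substitute. An appendage can obstruct a protein's contacts while the cell looks healthy. Fluorescent tags on fission yeast spindle motors, for instance, can leave growth and spore counts normal, yet disturb spindles in the first meiotic division.

Your measurement depends on Spn1's contacts with modifying enzymes. If GFP disturbed those, you might call an acetylated protein unmodified. For Spn1 that is only a suspicion, but C-terminal GFP does greatly weaken the acetylation signal of the budding yeast septin Shs1, by an unknown mechanism.

So leave Spn1 untagged, and put GFP on a partner that recovers it well and migrates away from it. Split the eluate between a silver stain and blots, ideally with two independent acetyl-lysine antibodies. Confirm the Spn1 band by mass spectrometry, and divide its signal by the amount recovered.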